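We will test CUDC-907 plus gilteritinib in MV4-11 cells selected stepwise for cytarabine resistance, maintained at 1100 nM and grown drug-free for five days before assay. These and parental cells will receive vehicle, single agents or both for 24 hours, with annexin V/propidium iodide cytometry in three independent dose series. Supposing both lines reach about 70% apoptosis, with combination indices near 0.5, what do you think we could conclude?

The first thing I would weigh is whether five days without cytarabine could undo the resistance. At a rough doubling time of 30–40 hours, that is only three or four divisions. Stepwise selection to 1100 nM usually produces heritable changes, often loss of deoxycytidine kinase activity, and sensitive cells would be scarce after maintenance at that dose. Even a 1% sensitive fraction growing twice as fast would reach only about 7–14%, far too little to explain 70% apoptosis. Meanwhile, cytarabine triphosphate clears over hours, so the break is long enough to remove carry-over. A parallel cytarabine curve would document the resistance, but I would expect it to hold.

I would also consider whether a ceiling makes the lines look alike. At 70% there is still room to see more killing, and your dose series would expose a shift in potency, provided you compare matching concentrations.

You could conclude that the combination induces apoptosis synergistically in both lines and remains effective after acquired cytarabine resistance. An index near 0.5 means that the effect needs about half the combined dose predicted by additivity. If the lines reach 70% at similar doses, there is little or no cross-resistance to the combination, which makes sense because neither drug needs cytarabine's activation pathway. That conclusion applies to this resistant line in vitro over 24 hours, and does not imply that cytarabine sensitivity has been restored.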